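Someone following gel crosslinking by fluorescence would assume that the starting glow can simply be subtracted. I've been reading why that fails for silk mixed with tissue matrix. Adding peroxidase and peroxide dims the matrix itself, possibly by oxidation, so crosslinking reads low. Seeing this requires matrix-only wells given both reagents.

What I take from it is that the step which starts a process can also move its background.

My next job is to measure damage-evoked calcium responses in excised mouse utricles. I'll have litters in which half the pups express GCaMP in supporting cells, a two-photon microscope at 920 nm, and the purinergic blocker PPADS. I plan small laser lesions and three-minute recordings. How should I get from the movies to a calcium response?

My trigger also acts on the whole specimen, so frames taken beforehand may not describe the background afterward. The lesion is my peroxide, and the epithelium is my matrix.

The gels can't tell me the direction. For that I have the cochlea, where damaged epithelium can brighten without indicator, probably because supporting cells shrink. That signal lasts about a minute and is reduced by PPADS, just like the calcium response. I can only suspect it in utricle, but it would inflate my amplitudes, and neither timing nor blockade would warn me.

So I'll ablate indicator-negative littermates with the same region, depth, power, gain and lesion size, with and without PPADS. The cochlear signal is intermittent, so I'll use several animals and won't subtract one standard curve. I'll compare ΔF as well as ΔF/F₀, since dim baselines inflate ratios, and accept as calcium only responses that follow expressing cells and clearly exceed those controls.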